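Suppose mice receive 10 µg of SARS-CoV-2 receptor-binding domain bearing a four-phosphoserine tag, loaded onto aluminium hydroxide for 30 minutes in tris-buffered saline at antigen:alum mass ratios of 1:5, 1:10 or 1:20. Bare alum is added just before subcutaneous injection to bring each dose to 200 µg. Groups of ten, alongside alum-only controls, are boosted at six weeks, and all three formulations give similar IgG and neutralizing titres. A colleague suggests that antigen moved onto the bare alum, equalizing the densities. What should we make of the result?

Your colleague's idea matters because the groups are identical in antigen dose and total alum. They differ only in whether the antigen starts on 50, 100 or 200 µg of that alum, so complete redistribution would leave you comparing the same vaccine three times.

To achieve that, though, about three quarters of the antigen in the 1:5 group would have to leave its original particles and bind new ones. Phosphoserine binds aluminium hydroxide by ligand exchange with surface hydroxyls, and with four residues per tag, one contact that breaks is likely to re-form while the others hold. Tris-buffered saline supplies no competing phosphate, and the bare alum arrives just before injection. Weakly adsorbed protein can move between particles, but wholesale transfer of this antigen within minutes is unlikely. Phosphate, citrate and proteins in tissue will release some over days, but that antigen enters the same competitive fluid and is likely to drain away rather than evenly recoat the bare alum. Loaded and bare particles may clump together, but that leaves the spacing on each loaded surface largely intact.

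Incomplete loading at 1:5 could also narrow the contrast, since leftover antigen would bind the added alum. However, 0.2 mg of protein per mg is within the usual capacity of aluminium hydroxide, and about half would have to remain unbound to make that group resemble 1:10. Measuring protein in the supernatant before the top-up would readily confirm loading.

I would take the result at face value: across this fourfold range of loading density, with antigen and total alum fixed, there was no detectable effect on IgG or neutralizing titres. Redistribution is an unlikely explanation. The result leaves room for modest differences, or for effects at densities outside this range, but gives you no reason on titre alone to prefer one of these ratios.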